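A faint flash in darkness draws only a muted response from certain cells in a primate retina. Repeat it in darkness after a spell of background light, and the response can be larger, probably because the light has weakened a suppressing circuit. A stable cell then seems to have drifted.

Predatory bugs offered only small caterpillars eat far fewer if they spent the previous two days on nutritious moth eggs than if they have had caterpillars all along. They are probably living on reserves. In both cases, the conditions at measurement are the same, and the difference comes from what went before.

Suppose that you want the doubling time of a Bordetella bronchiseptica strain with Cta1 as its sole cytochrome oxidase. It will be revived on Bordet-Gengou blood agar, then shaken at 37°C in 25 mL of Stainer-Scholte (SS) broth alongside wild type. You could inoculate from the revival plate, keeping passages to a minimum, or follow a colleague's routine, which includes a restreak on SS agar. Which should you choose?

The routes end in identical flasks but give the cells different pasts, and a past can persist into a measurement.

| Case | Earlier condition | Test | Misreading |
|---|---|---|---|
| Retina | Background light | Flash in darkness | The cell is unstable |
| Bugs | Rich food | Caterpillars alone | Appetite is always low |
| Mutant | Blood agar | SS broth | Cta1 cannot sustain growth |

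These cases share a pattern, which cannot tell you which plate is better. That is a particular, unexplained fact about this strain: it fails in SS broth when taken directly from blood agar, yet grows at about the wild-type rate when taken from SS agar.

Choose the second route. Allow the mutant 72 hours on blood agar, starting wild type a day later. Restreak both once on SS agar containing the broth's supplement, check daily for two to three days, and inoculate each starter from a single colony.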